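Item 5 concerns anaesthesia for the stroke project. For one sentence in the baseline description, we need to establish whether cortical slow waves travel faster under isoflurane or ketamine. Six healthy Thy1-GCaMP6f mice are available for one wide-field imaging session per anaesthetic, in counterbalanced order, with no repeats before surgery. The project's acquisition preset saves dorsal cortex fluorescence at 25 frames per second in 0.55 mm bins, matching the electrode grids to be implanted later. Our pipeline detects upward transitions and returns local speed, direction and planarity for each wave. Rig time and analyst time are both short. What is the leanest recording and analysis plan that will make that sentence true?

A slow wave travelling at 30 mm/s crosses 8 mm of cortex in about 270 ms, or seven frames. It crosses one 0.55 mm bin in 18 ms, so local speed depends on transition times interpolated between frames. This is workable because the calcium signal rises over several frames. A uniform indicator delay cancels, and 25 frames per second can stay.

Spatial averaging is less neutral. The preset leaves roughly 15 bins across the cortex, and a local gradient spans about a millimetre. Speed is the reciprocal of that gradient. A broad, planar front survives binning almost unchanged, whereas a front that curls or fragments within a millimetre loses its local delays and appears faster. Since the anaesthetics can produce differently organised waves, binning risks shrinking, creating or reversing a speed difference. Planarity calculated from the same bins cannot reveal what was averaged away.

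Finer pixels are not automatically correct, because timing noise inflates gradients and lowers apparent speed. However, the two scales err in different ways, so agreement between them is informative. Saving 0.1 mm pixels takes about 600 MB per twenty minutes, no additional rig time and one extra automated run. Saving only the preset is irreversible.

Counterbalancing handles order, and several days of washout limits carryover. Twenty stable minutes should supply hundreds of waves, leaving the six mice as the limit on precision. Six concordant differences give a two-sided sign-test probability of 0.03.

Record twenty minutes of stable anaesthesia per session at 25 frames per second, saving approximately 0.1 mm pixels. Run the pipeline on these and on a copy binned to 0.55 mm, comparing paired per-mouse median speeds. Name a faster anaesthetic, at the stated doses, only if both scales support it; the sentence must otherwise report no robust difference. Binning bias is a plausible risk here, not an established one.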